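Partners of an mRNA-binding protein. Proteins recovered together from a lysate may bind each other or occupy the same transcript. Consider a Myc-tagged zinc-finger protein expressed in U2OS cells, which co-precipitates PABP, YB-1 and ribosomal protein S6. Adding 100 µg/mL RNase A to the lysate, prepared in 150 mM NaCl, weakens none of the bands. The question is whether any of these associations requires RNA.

Resistance under this single condition cannot settle the matter. Dense packing appears to protect the RNA of some particles until higher ionic strength loosens them.

The digestion should therefore be performed at 150, 450 and 600 mM NaCl, with a buffer-only sample beside each RNase sample. Keep the enzyme at 100 µg/mL, incubate uniformly and monitor RNA breakdown. After precipitation and identical washes, express each partner relative to bait. Retention is the digested value divided by the undigested value at the same salt, estimated from about four independent lysates.

Read each partner chiefly at the highest salt its control tolerates. If YB-1 becomes RNase-sensitive only at elevated salt, it was attached through protected RNA. If S6 disappears without enzyme, the result is uninformative and an intermediate concentration is needed. Persistence across the series favors protein-mediated binding without establishing direct contact. Persistent PABP also calls for RNase I, as poly(A) is a poor substrate for RNase A.

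These concentrations rest on limited evidence, and the series itself must reveal where a given particle opens.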